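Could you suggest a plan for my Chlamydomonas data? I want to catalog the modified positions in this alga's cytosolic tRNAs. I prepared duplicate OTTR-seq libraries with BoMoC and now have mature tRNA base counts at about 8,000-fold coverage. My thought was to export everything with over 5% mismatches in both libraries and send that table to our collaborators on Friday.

That table would probably include unmodified Gs and Cs, whose background can reproducibly top 5% and even pass base-specific significance tests.

Test sites against their reference base's 75th-percentile rate, requiring Benjamini–Hochberg adjusted p < 0.05. Then reserve high confidence for **rates over 10% at G/C or over 5% at A/U**. Send the remaining significant sites separately, labeled moderate-confidence.

These thresholds come from archaea and may not fit your alga. Before Friday, plot each base's rates on a log axis, highlight known modifications, and lift any threshold that sits inside the background.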